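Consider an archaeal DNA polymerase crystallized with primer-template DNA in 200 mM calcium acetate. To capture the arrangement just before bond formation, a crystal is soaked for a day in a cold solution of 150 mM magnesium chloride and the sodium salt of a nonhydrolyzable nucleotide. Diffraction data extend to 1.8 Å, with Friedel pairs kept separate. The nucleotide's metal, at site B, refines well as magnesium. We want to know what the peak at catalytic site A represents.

A diffraction experiment averages over many unit cells, so the peak is a weighted sum of the ions present at freezing.

1. List the possible contributors, here calcium, magnesium and sodium. Assuming that the soak removed calcium is the largest potential error, because site A can remain about 70-80% calcium after site B has fully exchanged. Even product from a reactive nucleotide would not establish exchange, since it builds up over the entire soak.

2. Count electrons. Calcium ions have 18, and both light ions have 10. A full site with calcium fraction f therefore holds 18f + 10(1 − f) = 10 + 8f electrons. At f = 0.75, a light-ion model misses six, producing positive difference density or an abnormally low B-factor.

3. Invert the relation. Calcium alone, refined to occupancy p, supplies 18p electrons. Equating the counts gives f ≈ (18p − 10)/8. Thus p = 0.89 implies about three-quarters calcium, while p = 0.56 is compatible with none.

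4. Fit the mixture explicitly, starting from 0.7 calcium and 0.3 magnesium. The ions exclude each other, so their sum cannot exceed one. Occupancy trades off against B-factor, so keep the metal B-factors near those of the coordinating atoms and try several starts. Refine site B separately.

5. Loosen the distance restraints. Positions are averaged too, so a mixture lies between 2.1 Å for magnesium-oxygen bonds and 2.3-2.5 Å for calcium. Sodium shares the longer range, so length alone cannot identify it.

6. Compute an anomalous difference map, in which calcium far outweighs either light ion. Trust a blank site only when sulfur or phosphorus is visible.

The resulting fractions are approximate. The starting ratio comes from one crystal form of another enzyme, and this polymerase may exchange fully, in which case steps 3 and 6 will show no excess scattering.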